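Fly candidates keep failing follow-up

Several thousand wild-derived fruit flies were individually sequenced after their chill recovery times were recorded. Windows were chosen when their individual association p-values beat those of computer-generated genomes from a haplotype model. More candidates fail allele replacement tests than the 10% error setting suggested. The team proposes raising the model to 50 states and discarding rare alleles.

Neither change is a dependable fix. Hidden Markov model knockoffs scored by marginal tests can undercount errors even with 50 states and only common alleles. Rebuild the controls sequentially: fit each dosage on correlated neighbors outside its tight cluster and their earlier knockoffs, then add reshuffled residuals to the predictions. Failed follow-ups can have other causes, so assess both generators with your actual window test on hundreds of simulated traits with known causal sites. Trust a combination only if its false share averages 10% or less, with empty runs contributing zero.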